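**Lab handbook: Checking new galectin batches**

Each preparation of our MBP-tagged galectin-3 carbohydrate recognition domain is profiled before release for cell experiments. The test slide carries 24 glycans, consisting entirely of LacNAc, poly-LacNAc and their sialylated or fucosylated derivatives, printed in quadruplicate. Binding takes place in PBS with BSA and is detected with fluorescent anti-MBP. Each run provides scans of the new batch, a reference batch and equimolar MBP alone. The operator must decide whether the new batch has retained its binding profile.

1. **Check the print list.** MBP gives false positives on starch fragments and related α-glucans, some of which can survive 10 mM maltose. Slides carrying those sugars call for 10 mM maltotriose during binding and 1 mM during washing. This slide contains only LacNAc-based glycans, which are not MBP ligands, so keep the normal buffer and use the scans as they are.

2. **Inspect the MBP-only scan.** It should be at background. A signal here would suggest ordinary trouble, such as aggregates or antibody sticking.

3. **Subtract local background and average each quadruplicate.** Count a glycan only when all four spots are positive, because dust and printing defects can brighten single spots.

4. **Compare batches at equal concentration and scanner gain.** Both affect intensity. Leave out saturated spots, since they conceal differences.

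5. **Release the batch if its ranking and intensities match the reference within normal run-to-run variation.** With a clean control, the pattern can be assigned to the galectin. If everything is uniformly weak, recheck the protein concentration first.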